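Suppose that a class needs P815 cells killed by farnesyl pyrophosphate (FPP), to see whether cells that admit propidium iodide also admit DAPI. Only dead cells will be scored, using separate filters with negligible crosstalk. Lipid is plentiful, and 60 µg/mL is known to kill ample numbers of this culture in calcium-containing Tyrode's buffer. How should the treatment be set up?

Bleed-through is the familiar objection to a two-dye experiment, but the filters dispose of it. A subtler matter is that the active compound shares its buffer with an ion that can precipitate it. Such pairings can deliver less than was pipetted and make a compound seem weak. FPP needs calcium to kill, yet probably loses some of its effective dose this way, which is why lipid-sparing assays add calcium last.

Some precipitation may well occur here. However, the class will score only cells that have died, and the dose already yields enough of them in this very buffer. Losing lipid could change how many cells die, but nobody is estimating that fraction or a potency, and there is no shortage to manage.

Use the straightforward method. Suspend washed cells in complete Tyrode's buffer, add FPP to 60 µg/mL, and incubate for about an hour. Stain with both dyes, find the propidium-positive nuclei, and record whether each also shows DAPI.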